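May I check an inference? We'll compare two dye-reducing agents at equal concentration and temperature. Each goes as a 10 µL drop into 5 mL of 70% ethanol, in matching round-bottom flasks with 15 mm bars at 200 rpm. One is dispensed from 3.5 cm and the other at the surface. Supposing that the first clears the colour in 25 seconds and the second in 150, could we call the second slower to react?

Unequal delivery can masquerade as unequal chemistry, probably because a falling drop penetrates into the currents while a surface drop lingers. At 400–800 rpm, your fall would speed mixing five- to eightfold, rivalling a doubling of stirrer speed and resembling your sixfold gap.

That advantage needs reasonably strong circulation, however. At 200 rpm in this flask, raising the feed doesn't help, and both additions should mix in roughly 15–20 seconds. Height couldn't account for a two-minute lag. Run your normal replicates as planned, and if the gap holds, report that the second agent reacts more slowly.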